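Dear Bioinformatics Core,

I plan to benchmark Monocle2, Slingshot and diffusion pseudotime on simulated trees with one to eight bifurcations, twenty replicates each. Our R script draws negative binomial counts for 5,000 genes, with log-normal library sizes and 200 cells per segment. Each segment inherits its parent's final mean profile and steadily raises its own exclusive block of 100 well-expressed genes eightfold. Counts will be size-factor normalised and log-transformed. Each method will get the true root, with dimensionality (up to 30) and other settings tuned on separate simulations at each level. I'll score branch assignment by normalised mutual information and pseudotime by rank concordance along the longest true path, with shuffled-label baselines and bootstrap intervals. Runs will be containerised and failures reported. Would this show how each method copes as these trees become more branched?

Imagine one simulated cell travelling from root to tip. It keeps everything its ancestors switched on and steadily raises a fresh block of 100 genes. At a fork, the daughters start from the same profile and move in different directions. We therefore have continuous paths that never double back or converge, so the true tree is recoverable in principle. Cells just past a fork will be ambiguous, but equally so for every method.

Do we run out of room as the tree grows? Eight bifurcations give seventeen segments and need 1,700 genes, comfortably within 5,000. Each segment also adds a roughly independent direction, so a fixed two-dimensional embedding could crush separate branches together and make a projection problem look like a branching problem. Here we allow up to thirty dimensions and tune at each level on separate simulations, which covers those seventeen directions without leaking the test answers.

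Next we pass our cell through sampling and normalisation. An eightfold rise across 100 well-expressed genes should stand clear of ordinary negative binomial noise. Deeper cells accumulate more active blocks, so size-factor scaling may push their unchanged genes down somewhat. That shift is smooth and shared by sisters at their fork, so it should bend paths without changing their connections. Log transformation likewise alters spacing while preserving the underlying progression, which suits a rank-based score.

Finally, total cell number rises from 600 to 3,400, but holding each segment at 200 preserves local sampling, and fixing the total would starve later trees. Chance agreement in mutual information changes with the number of labels, which the shuffled baselines expose. The longest path tests only part of the ordering, but branch assignment covers the whole tree, and reporting failures keeps difficult runs visible.

I am fairly confident that this will show how each method copes as these particular trees become more branched, with little risk of the simulator manufacturing the trend. Go ahead as planned.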